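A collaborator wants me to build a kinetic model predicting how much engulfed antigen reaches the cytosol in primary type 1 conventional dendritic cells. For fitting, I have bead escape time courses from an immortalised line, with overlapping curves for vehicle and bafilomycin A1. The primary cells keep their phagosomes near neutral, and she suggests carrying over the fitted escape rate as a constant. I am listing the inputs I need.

Overlapping curves can arise when escape ignores pH, but also when bafilomycin leaves sufficient acidity to trigger it. In that case, I could overpredict escape from near-neutral phagosomes. For now, I can assume only that strong acidification is unnecessary.

Published experience is mixed, so this line needs checking. I'll request phagosomal pH across the chase, calibrated with ionophores in known buffers. I also need parallel escape curves under continuous ammonium chloride, at the minimum neutralising dose, with a reporter control. I'll omit pH dependence only if escape persists under both agents with neutrality confirmed.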